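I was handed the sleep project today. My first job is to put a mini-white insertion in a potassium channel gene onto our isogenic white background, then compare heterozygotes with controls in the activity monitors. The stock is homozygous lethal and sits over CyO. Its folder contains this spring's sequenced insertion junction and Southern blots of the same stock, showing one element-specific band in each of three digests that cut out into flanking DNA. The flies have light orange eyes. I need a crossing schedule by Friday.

The usual approach is to pick pigmented daughters every generation, and its weakness is that pigment reports any mini-white element, wherever it sits. If a balanced chromosome carries two, they can separate in females, and picking the strongest colour can leave me with the wrong one. Lethality would be no safeguard, since both might be lethal. In that situation I would breed each shade separately and choose among them by junction PCR.

That requires a second element, though. These blots count insertion sites, because each site should give its own flanking fragment. All three digests give one band, and the sequenced junction puts that element in the channel gene. The junction alone would not have excluded another copy, but together they answer the question. Light orange is simply the colour this site produces. I can follow pigment in a single line.

My schedule is as follows.

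1. I will cross the balanced stock to the isogenic white strain and collect pigmented virgin daughters with straight wings.
2. I will mate about ten of them to males of the white strain. The insertion has to pass through females so that recombination can replace the surrounding chromosome.
3. I will repeat this for six generations in total, allowing about two weeks for each at 25 °C. Any healthy pigmented virgin will serve.
4. From the last cross, I will collect pigmented heterozygotes and white-eyed siblings, matched for age and sex. I will also rebalance some carriers to keep the line.
5. I will measure channel mRNA in both groups to learn how strong the allele is, without assuming that it halves expression.
6. I will distribute both genotypes across the monitors, let them acclimatise, and record sleep under the same light cycle, repeating with independent crosses.

On Friday I can propose about three months of crossing before the first recordings.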